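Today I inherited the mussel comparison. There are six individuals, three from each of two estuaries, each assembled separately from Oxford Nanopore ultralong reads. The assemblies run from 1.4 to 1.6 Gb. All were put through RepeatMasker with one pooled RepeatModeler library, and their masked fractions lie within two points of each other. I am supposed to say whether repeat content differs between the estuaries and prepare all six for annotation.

I should add a standalone Tandem Repeats Finder pass to every assembly before comparing them. Ultralong reads can preserve long satellite arrays, which fall between RepeatModeler's focus on interspersed families and RepeatMasker's search for short units. Six matching totals could all omit a large and variable fraction. I can't predict how much, so each mussel needs its own measurement.

I'll hardmask interspersed hits in scratch copies and search each scaffold with `2 7 7 80 10 50 500 -d -h -l 10`. If a maximum period of 2000 covers appreciably more of a test chromosome, all six get that setting.

For each animal, I'll merge the hits as zero-based BED intervals, take their union with the RepeatMasker intervals, and divide its length by assembly length. Extra tandem bases get a separate row. The same union goes onto the original sequence through `bedtools maskfasta -soft` for annotation, once I've checked that it mostly avoids transcript-supported coding exons and that dot plots of the remainder show no arrays.

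Class shares can shift with the pipeline even when interspersed totals match, so I'll also run HiTE and quote ranges.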